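A user who sees mostly stress genes in fly brains treated for an hour with potassium chloride might decide that the neurons were never activated. In fact, activity genes rise later with this stimulus than with light or heat, for reasons unknown, and are clearer at 90 minutes. A collection time inherited from a faster process has made a delay look like a failure. Please keep this in mind when using our strain verification service.

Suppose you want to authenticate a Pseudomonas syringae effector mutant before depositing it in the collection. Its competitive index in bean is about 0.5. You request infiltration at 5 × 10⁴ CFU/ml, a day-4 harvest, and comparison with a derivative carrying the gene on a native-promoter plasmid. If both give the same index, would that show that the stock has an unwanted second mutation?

Your request also takes its timing from one response and applies it to another. Day 4 is enough for the defect, as an hour is for light, but rescue is the counterpart of the potassium response. Reading it too soon understates it, and you could discard a sound stock.

Even with a native promoter, complementation in bean may be invisible on day 4 and incomplete or still invisible on day 7, yet appear full by day 14. Plasmid dosage is a possible, untested explanation, and the timing rests on few genes.

We therefore advise booking all three harvests, with day 14, late in the population plateau, recorded as the deciding one. Have each strain competed 1:1 against wild type, with at least three replicates in each of three runs. Late rescue counts only if the mutant is still attenuated. If none appears, ask us to check plasmid retention, and the construct's cost to wild type in leaves and rich medium, before you replace the stock.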